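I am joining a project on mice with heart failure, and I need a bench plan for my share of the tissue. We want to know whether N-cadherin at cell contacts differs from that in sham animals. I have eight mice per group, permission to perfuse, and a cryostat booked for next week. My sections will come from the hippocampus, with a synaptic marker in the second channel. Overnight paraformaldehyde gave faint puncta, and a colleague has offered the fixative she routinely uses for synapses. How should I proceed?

Most people would first try an established synaptic fixative, such as 9% glyoxal with 8% acetic acid, and that is a sound choice here. The acid becomes a problem when the recipe is carried into heart muscle, where it weakens intercalated disc staining and the strong mixture shrinks fibers. Your animals have heart disease, but you are sectioning brain, where acidified glyoxal works well. Keep the acid in.

1. Confirm the formula with your colleague. For 200 mL of the 9% recipe, add 45 mL of 40% glyoxal and 16 mL of glacial acetic acid to about 100 mL of water in a fume hood. Adjust to pH 4 with sodium hydroxide and make up to volume.
2. Under terminal anesthesia, flush the circulation briefly with saline and then perfuse the fixative.
3. Remove the brain and postfix it overnight at 4°C, keeping the timing the same for every animal.
4. Rinse, transfer to buffered 30% sucrose until the brain sinks, and freeze it.
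5. Cut sections of equal thickness at matched hippocampal levels.
6. Permeabilize in PBS with 0.1% Triton X-100, and block with serum from the secondary antibodies' host species.
7. Apply the primary antibodies overnight at 4°C, wash three times, and apply the secondaries for two hours at room temperature. Wash again and mount. Process both groups together, and include a section without primary antibodies.
8. Image with identical, unsaturated settings at a consistent depth. Check that the N-cadherin puncta lie at or next to the synaptic marker.
9. Measure punctum density and background-subtracted intensity with the group labels hidden. Average within each mouse before comparing groups.

As with any antibody under a new fixation, settle the dilution on spare sections before staining the full set.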